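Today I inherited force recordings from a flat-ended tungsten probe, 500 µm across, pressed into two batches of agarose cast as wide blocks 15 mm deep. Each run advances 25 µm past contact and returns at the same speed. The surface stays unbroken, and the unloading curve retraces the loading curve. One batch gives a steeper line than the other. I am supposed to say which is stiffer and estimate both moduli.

The obvious approach is to fit the loading slopes and convert them to stiffness. Is there any reason not to?

I would hesitate if the probe had punctured the gel. Then a flat end can form conical cracks and compress material ahead, giving a far steeper rise than a sharp tip's straight cut, and the buried shaft can add considerable friction. Reports on that differ between labs, so I would check with crack imaging and withdrawal measurements. Here, though, the surface remains whole and the curves retrace. There is no crack and no buried shaft, so ordinary elastic indentation applies.

I'll subtract the baseline, locate contact, correct for any flex in the rig and fit each slope, k. For a flat circular punch of radius a, Young's modulus is E = k(1 − ν²)/(2a). I'll use a = 0.25 mm and assume a Poisson's ratio, ν, of 0.5. With k in mN/mm, E comes out in kPa. I'll report each batch's mean and spread. The steeper batch is the stiffer one.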